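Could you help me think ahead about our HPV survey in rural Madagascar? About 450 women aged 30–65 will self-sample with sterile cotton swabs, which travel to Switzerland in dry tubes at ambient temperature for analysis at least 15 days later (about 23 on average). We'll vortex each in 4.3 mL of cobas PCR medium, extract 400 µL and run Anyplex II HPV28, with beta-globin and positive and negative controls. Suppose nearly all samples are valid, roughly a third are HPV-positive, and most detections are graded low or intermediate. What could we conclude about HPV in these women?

Let's start with the journey, since all those low grades might make us suspect that DNA decayed over three weeks. Drying slows nucleases and hydrolysis, HPV DNA is fairly robust, and PCR needs only short intact stretches. Anyplex grades are also coarse, reflecting detection by 30, 40 or 50 cycles. Losing half the template costs about one cycle, and losing 90% costs just over three. That would move some borderline samples, but shifting the whole distribution down a grade would take something like a hundredfold to thousandfold loss. Swabs that stayed wet could suffer badly, but nearly universal beta-globin validity argues against widespread destruction, even though it cannot exclude modest loss. We can compare grades against delay, and should expect little trend, while remembering that this cannot test the first 15 days.

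Next we can ask whether cotton retention and dilution explain the grades. We extract about 9% of the suspension, and cotton holds back some cells, so we may miss infections near the detection limit. However, this is an ordinary sampling fraction for a sensitive assay. Low and intermediate signals are also unsurprising in vaginal samples from a general population, where many infections shed little virus. We do not need a handling failure to account for them.

We can therefore reasonably conclude that about a third of these women have detectable DNA from at least one of the 28 types, with a 95% interval of roughly 29% to 38%, and that dry self-sampling provided usable material. Storage is unlikely to have materially changed that picture. We should report high-risk types separately, because the panel includes low-risk ones, and treat the grades as semiquantitative amounts in the specimen. They do not establish persistence or precancer, so women with high-risk types still need follow-up even when their grade is low.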